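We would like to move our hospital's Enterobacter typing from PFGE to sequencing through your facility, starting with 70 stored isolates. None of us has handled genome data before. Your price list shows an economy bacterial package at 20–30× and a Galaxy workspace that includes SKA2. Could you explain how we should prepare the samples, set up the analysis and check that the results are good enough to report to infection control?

I would ask for at least 50× rather than the economy package, and start with a pilot of about 12 isolates. By default, SKA2 discards k-mers (short stretches of sequence) seen fewer than five times. Near 20×, this can hide most real SNPs and suggest an outbreak where there is none. If economy is all you can afford, set the minimum count using ska cov, which estimates a cutoff from your reads. Check the shallowest samples, expect about 3 at 20× and budget for repeats. In the pilot, include known PFGE matches, unrelated isolates and two extracted in duplicate.

Streak each stock, subculture one colony and extract DNA from fresh growth with a column kit and RNase. A typical submission is 30 to 50 µl at 20 ng/µl by Qubit, with an A260/280 of 1.8 to 2.0, but confirm this when booking. Use coded labels without patient identifiers.

In Galaxy, trim with fastp, check contamination with Kraken2, assemble with Shovill and assess with QUAST. Run mlst for sequence types and AMRFinderPlus for resistance genes. Because Enterobacter is very diverse, compare isolates within each sequence type, running ska build on the trimmed reads with k of 31 and your chosen minimum count, followed by ska distance. Save this as a workflow with fixed versions, and record each isolate's depth and cutoff.

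Before reporting, look for an assembly of roughly 4.5 to 5.5 Mb in fewer than about 300 contigs, a single species and seven unambiguous MLST alleles. The split k-mer total from ska nk should be near the assembly length, as a shortfall suggests missed sites and an excess suggests errors or contamination. Duplicates should differ by no more than about two SNPs, and close pairs should share nearly all their split k-mers. Unrelated controls should separate, and some PFGE matches will probably split too. Confirm clusters with Snippy against a reference of the same sequence type, and have a bioinformatician review the first report.

Give infection control the sequence type, resistance genes and SNP distances alongside wards and dates. As a provisional guide, up to about 10 SNPs supports recent transmission or a shared source, and 10 to 25 merits investigation. Distances cannot show who infected whom, and unrelated isolates with the same carbapenemase may still share a plasmid.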